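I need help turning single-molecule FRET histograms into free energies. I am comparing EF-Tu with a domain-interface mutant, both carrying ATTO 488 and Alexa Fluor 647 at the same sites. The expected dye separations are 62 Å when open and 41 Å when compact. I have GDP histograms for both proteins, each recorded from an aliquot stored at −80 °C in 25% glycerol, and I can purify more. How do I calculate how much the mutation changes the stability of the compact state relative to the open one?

First remeasure both proteins freshly labeled and never frozen, because your present compact fractions may be inflated. Thawing this labeled protein sometimes yields a population at E = 0.9–1, even after flash-freezing in glycerol. It varies between tubes, so identical storage does not make it cancel.

With R₀ = 53 Å, E = 1/[1 + (R/R₀)⁶] places your states near 0.28 and 0.82, and a fit can absorb the artifact into the upper peak. A spurious fraction f changes a compact fraction p to f + (1 − f)p. As an arithmetic example, f = 0.15 turns 0.20 into 0.32, which mimics about 1.6 kJ/mol of stabilization at 25 °C.

1. Label small batches just before your sessions, ideally from recent purifications. Hold them dark on ice, and freeze only spares.
2. Give each sample two hours at 37 °C at 0.5–1 µM with 10 mM nucleotide, because reading GDP samples immediately also raises the compact fraction. Dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.
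3. Collect replicate fresh references for each variant with GDP and with a nonhydrolyzable GTP analog. Check that the analog favors the compact state.
4. Run GDP first in every session and for every thawed spare. Compare the share of doubly labeled molecules above 0.9 with that variant's own reference, and relabel if the excess is larger than fresh replicate scatter. Apply this test to your old histograms too. Do not rescue them with a cutoff, which would remove real compact molecules.
5. Fit the accepted data for p, and calculate ΔG = −RT ln[p/(1 − p)]. Subtract the parent's value from the mutant's. A negative difference means the mutation favors compaction.
6. Estimate uncertainty from at least three measurements spanning two purifications per variant.

The freezing effect is a practical observation with no established cause or typical size. Unfrozen lifetime is unknown too, so keep running the controls.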